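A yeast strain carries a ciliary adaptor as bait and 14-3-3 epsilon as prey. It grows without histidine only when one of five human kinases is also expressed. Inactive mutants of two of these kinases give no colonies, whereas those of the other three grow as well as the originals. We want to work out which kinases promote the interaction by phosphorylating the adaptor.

The usual rule would reject those three, but it assumes that growth reveals every contribution to binding.

In a simple model, let B be the reporter drive from a kinase bridging the partners, and P the drive from bait phosphorylation. Colonies appear above a threshold T. Active kinase gives growth when B + P > T, and dead kinase when B > T. Because 14-3-3 binds many kinases, B alone may exceed T. Both strains then grow whether P is zero or large, so the three hits remain undetermined.

Finding P requires graded measurements with B held roughly constant. For each reproducible, prey-dependent hit, express the adaptor in mammalian cells with active kinase, dead kinase or empty vector, at comparable levels. Calculate two ratios:

Phosphorylation = phosphoprotein stain / total protein signal of immunoprecipitated adaptor.

Binding = adaptor captured by immobilized recombinant 14-3-3 / input adaptor.

The dead form controls for bridging and the vector gives the baseline. Therefore, advance any kinase whose active form exceeds both on both ratios, beyond replicate variation. This yields candidates without proving direct phosphorylation. Negatives mean "not detected", since other phosphates can obscure one site.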